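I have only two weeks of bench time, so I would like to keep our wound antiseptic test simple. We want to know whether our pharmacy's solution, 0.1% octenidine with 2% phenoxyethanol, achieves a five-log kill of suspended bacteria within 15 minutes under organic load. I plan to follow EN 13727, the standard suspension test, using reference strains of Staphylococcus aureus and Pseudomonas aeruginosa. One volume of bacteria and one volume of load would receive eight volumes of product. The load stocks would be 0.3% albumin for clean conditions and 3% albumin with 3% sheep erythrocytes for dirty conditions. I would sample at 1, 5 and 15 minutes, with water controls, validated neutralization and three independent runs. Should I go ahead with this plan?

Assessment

The load concentrations need to be right after mixing, so we can start with the dilution. One volume in ten turns 0.3% albumin into 0.3 g/L, and the dirty stock into 3 g/L albumin with 3 mL/L erythrocytes. Those are the standard's clean and dirty conditions. Wound exudate can be richer in protein, but our question concerns suspended bacteria under a defined organic load, which these mixtures supply.

The same mixing reduces the product to 80%, giving 0.08% octenidine and 1.6% phenoxyethanol. Could that produce a misleading failure? We would still have 800 mg/L octenidine, against inhibitory concentrations of a few to some tens of milligrams per liter. Albumin and red cell membranes will bind some of this cationic agent, but that is the interference we want to measure, and the modest dilution only makes a pass slightly conservative.

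Carryover could mislead us in the other direction. A tenfold dilution at sampling leaves 80 mg/L octenidine, enough to keep killing and make a one-minute exposure look better than it was. Dilution alone would therefore be inadequate, but our plan includes validated neutralization, which establishes that killing stops and that the neutralizer itself is harmless. The water controls cover losses unrelated to the product.

We also need enough counting range and enough days. The standard suspension contains at least 1.5 × 10⁸ colony-forming units per milliliter, becoming 1.5 × 10⁷ in the test. A five-log kill leaves 150 per milliliter, just above the method's counting limit of 140, so the required reduction is demonstrable even at the lowest permitted inoculum. Two organisms, two loads and three times make twelve test samples per run, plus controls. With plates read within about two days, three independent runs fit into two weeks.

None of these concerns calls for a change, and we can be confident that the design answers the question being asked. We should go ahead as planned.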